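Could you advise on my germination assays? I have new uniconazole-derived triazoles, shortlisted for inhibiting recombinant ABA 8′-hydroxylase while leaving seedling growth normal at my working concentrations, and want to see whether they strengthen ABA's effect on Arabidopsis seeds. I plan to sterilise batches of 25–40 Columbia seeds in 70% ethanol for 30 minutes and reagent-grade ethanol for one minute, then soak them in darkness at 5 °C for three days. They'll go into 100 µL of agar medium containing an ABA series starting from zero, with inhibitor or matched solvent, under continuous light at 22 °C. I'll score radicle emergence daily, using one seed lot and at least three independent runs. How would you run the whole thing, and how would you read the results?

Start with the seed going into ethanol. Thirty minutes at 70% is longer than necessary, but sound, dry Arabidopsis seeds generally tolerate it. Damage large enough to matter would show as poor germination in your solvent controls, so shorten the step if those fall below roughly 90%, and rinse well.

Next, follow the ABA. Much of the seed's own supply is broken down during the cold soak, before any inhibitor arrives. That could hide an effect of inhibitor alone, but your series supplies fresh ABA, which enters the seed and remains subject to 8′-hydroxylation. Blocking that route should still make a low dose act like a higher one.

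The triazoles could also retain some of uniconazole's inhibition of gibberellin synthesis, which would delay germination. Normal seedling growth at your working concentrations makes a large effect unlikely, and your zero-ABA wells check it in seeds.

I would run it as planned, using roughly 0, 0.1, 0.3, 1 and 3 µM ABA. Add the compounds to cooled agar, transfer seeds with minimal water, and seal the plates so the 100 µL volumes neither dilute nor dry. Score daily for about a week, comparing time to half germination and the ABA concentration giving half inhibition on a preselected day. An effective compound should shift that curve towards lower ABA, most clearly at intermediate doses and early times, while doing little alone. That means it strengthens ABA's effect, consistent with slower catabolism. If one markedly delays germination without ABA, measure ABA and phaseic acid before assigning the mechanism.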